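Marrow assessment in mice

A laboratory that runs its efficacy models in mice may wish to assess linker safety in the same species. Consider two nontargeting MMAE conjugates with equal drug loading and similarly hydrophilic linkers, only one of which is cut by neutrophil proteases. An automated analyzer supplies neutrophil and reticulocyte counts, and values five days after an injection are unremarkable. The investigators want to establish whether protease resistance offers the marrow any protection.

Answering this requires repeated dosing. Early suppression appears to depend chiefly on hydrophobicity, while cleavage-related injury seems delayed and cumulative. A single injection can therefore conceal a real difference.

Treat five or six animals per group with vehicle or conjugate intravenously on days 1, 8, 15 and 22. Take small blood samples before treatment on days 8 and 22, and a terminal sample on day 29. Grade the myeloid and erythroid compartments of sternum and femur. The main endpoint is the contrast between conjugates from day 22 onward. Protection is indicated when initially similar counts separate in favor of the resistant linker and histology agrees.

This schedule has only slight support, and that comes from rats, where the working dose is 10 mg/kg at about four drugs per antibody. A mouse pilot must establish a tolerable repeated dose. Mouse plasma also contains a carboxylesterase that cleaves some peptide linkers, so check plasma stability and antibody exposure before attributing anything to neutrophils. Bleed the controls identically, because blood loss itself raises reticulocytes.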